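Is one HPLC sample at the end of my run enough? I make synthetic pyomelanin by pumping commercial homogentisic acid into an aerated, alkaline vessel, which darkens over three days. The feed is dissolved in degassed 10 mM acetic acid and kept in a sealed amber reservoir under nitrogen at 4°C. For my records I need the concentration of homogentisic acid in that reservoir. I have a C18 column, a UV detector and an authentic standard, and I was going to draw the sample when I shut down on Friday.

Take your one sample on Friday, as planned, and measure it against a fresh calibration curve.

Timing becomes critical when homogentisate sits in an aerated liquid at neutral or alkaline pH, such as a browning bacterial culture. There it oxidizes and its products go on polymerizing, so the free compound can be nearly gone well before the colour stops deepening. Anyone trying to identify the precursor in such a culture should sample at the first visible tint.

Your sample comes from the reservoir, which is acidic, cold and under nitrogen. Those conditions suppress the oxidation, and the darkening takes place downstream in a different vessel. You have no brief peak to catch, so an ordinary assay will do.

1. Withdraw a portion from the reservoir itself, keeping it clear of any alkaline liquid at the outlet.
2. Prepare about five fresh standards in 10 mM acetic acid, along with a solvent blank.
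3. Dilute the sample in the same solvent until it falls within the range of the standards, and record the dilution factor. Pass it through a 0.45 µm filter.
4. Inject 20 µL onto the C18 column. For a 4.6 × 250 mm column with 5 µm particles, use 90% 10 mM acetic acid and 10% methanol at 1 mL/min.
5. Monitor at 290 nm. Expect a peak at roughly nine minutes, but assign it from your own standard. If there is any doubt, spike a portion and check that the same peak grows.
6. Fit peak area against concentration for the standards. The feed concentration is (sample area − intercept) ÷ slope, multiplied by the dilution factor.

Inject the sample twice to check repeatability, and enter the mean in your records.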